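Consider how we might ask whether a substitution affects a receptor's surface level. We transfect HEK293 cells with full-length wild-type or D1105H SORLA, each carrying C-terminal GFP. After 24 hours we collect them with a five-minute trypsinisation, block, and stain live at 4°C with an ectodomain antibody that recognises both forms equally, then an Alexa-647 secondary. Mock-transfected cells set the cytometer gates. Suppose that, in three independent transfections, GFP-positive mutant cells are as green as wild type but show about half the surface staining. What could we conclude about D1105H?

Antibodies cannot enter intact cells, and at 4°C endocytosis is largely halted, so Alexa-647 reports receptor on the surface. GFP reports tagged receptor throughout the cell. Together, they tell us how much is displayed for a given amount expressed.

We might wonder whether GFP itself disturbs trafficking, since it adjoins the cytoplasmic tail that carries SORLA's sorting signals. It could shift the absolute surface level, but both constructs have the same tag. To create this difference, it would have to affect the mutant selectively, and residue 1105 lies in the ectodomain, across the membrane from GFP. That makes the tag an unlikely explanation.

Equal green fluorescence argues against lower expression, and equal antibody recognition excludes a damaged epitope. We can therefore conclude that D1105H reduces surface SORLA to about half the wild-type level in these cells, with total expression essentially unchanged. Whether it does so by slowing delivery, reducing recycling or speeding removal from the surface is the next question we would ask.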